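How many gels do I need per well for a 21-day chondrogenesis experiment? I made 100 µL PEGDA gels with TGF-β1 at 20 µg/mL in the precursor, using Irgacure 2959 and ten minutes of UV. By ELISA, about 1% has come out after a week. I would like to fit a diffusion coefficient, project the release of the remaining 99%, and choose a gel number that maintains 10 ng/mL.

A quick fit would count the missing 99% as a reservoir, giving a falsely low diffusion coefficient and promising doses that may never arrive. Most of that protein was probably damaged or tethered by curing radicals. The mechanism is unproven, but you can check for loss by assaying TGF-β1 at your concentration after illumination with and without initiator.

Rebuild the depot before sizing it. Cure protein-free 10% PEGDA with 5% 3-sulfopropyl acrylate potassium salt, which adds negative charges to retain cationic proteins. Wash for five days, sterilise and rinse three times. Then incubate each gel in 500 µL of TGF-β1, starting near 2 µg/mL, for 24 hours at 37 °C.

Measure release for 21 days on your feeding schedule. As a first estimate, the gel number is the target concentration times well volume, divided by the mass one gel releases in its weakest interval.

Weeks of release by this route are established only for IL-4 in vitro. Confirm the dose with your chosen gel number, and test late samples for activity against matched fresh TGF-β1.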